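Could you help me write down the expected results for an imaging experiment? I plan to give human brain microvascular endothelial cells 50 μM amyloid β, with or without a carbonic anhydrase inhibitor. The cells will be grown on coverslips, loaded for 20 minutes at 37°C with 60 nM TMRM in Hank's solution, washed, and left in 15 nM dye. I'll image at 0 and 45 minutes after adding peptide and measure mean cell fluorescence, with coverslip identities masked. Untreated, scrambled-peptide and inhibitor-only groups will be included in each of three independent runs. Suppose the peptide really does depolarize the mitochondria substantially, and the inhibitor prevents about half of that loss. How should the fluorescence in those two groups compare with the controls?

Let's start with the dye. TMRM is a cation that accumulates in polarized mitochondria, so when the potential falls, it leaves them and then leaves the cell. We expect dimming, unless the dye was packed tightly enough to quench itself, in which case its release could brighten the cell. For that to reverse our result, we would need substantial quenching at baseline and released dye still trapped in the cytosol at the second image. Quenching protocols usually use around a hundred nanomolar or more. Our 60 nM load is brief, we then hold at 15 nM, and 45 minutes gives released dye time to escape from these thin cells. A reversal is therefore unlikely.

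We might also worry about drift, since the cells are settling into a lower dye concentration and brain endothelium can pump out rhodamines. That could dim the controls somewhat, but it would have to remove most of their signal to hide a substantial depolarization. The maintenance dye works against this, and our time-matched controls will show how much drift occurs.

Now, what does half protection look like? Uptake depends exponentially on voltage, changing about tenfold per 60 mV. As a rough illustration, a 40 mV loss leaves about 22% of the mitochondrial signal, while a 20 mV loss leaves about 47%. Background and incomplete equilibration will soften those differences, but we shouldn't demand an exact midpoint.

So we write down that all groups start alike, and that untreated, scrambled-peptide and inhibitor-only cells remain brightest and similar at 45 minutes, assuming the inhibitor does nothing alone. Amyloid β alone is clearly dimmest. Amyloid β plus inhibitor is intermediate, brighter than peptide alone but below the controls. We report each coverslip's background-subtracted 45-minute to baseline ratio relative to untreated cells.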